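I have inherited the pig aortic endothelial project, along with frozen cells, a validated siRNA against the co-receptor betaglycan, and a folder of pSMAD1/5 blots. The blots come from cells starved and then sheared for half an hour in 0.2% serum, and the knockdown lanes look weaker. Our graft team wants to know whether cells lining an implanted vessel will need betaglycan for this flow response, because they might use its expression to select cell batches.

Blots like these come from a protocol built to maximize fold induction: remove serum, let the background fall, then stimulate briefly. But removing serum also removes BMP9 and BMP10, and a graft will sit in blood.

My estimate is serum fraction times 0.5–15 ng/mL BMP9. That makes 1–30 pg/mL in the old runs and 100–3,000 pg/mL at 20%, against an ALK1 midpoint near 50 pg/mL. Even 2% would be marginal.

Endoglin is my warning. Depleting it in HUVECs weakens the early signal in low serum, makes no evident early difference in 20%, and elevates the signal after a day in 20%. That knowledge is limited and comes only from culture. Betaglycan in pig cells could behave differently, so I have to test it.

1. Above all, I will keep the main cultures unstarved. Confluent control and knockdown monolayers, static ones included, stay in M199 with 20% fetal calf serum, growth supplement and heparin. I will see whether a BMP9 spike adds signal with our lot.
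2. I will collect at both 30 minutes and 24 hours, at 1 and 30 dyn/cm². Long high-shear slides first get 60 minutes at 2.5, then 30 minutes each at 5, 10 and 20.
3. I will reproduce the old condition on spare slides, withholding serum and supplement for four hours before 30 minutes of shear in 0.2%. Half will get BMP9 back, since serum carries much else.
4. I will duplicate the long runs with 50 ng/mL ALK1-Fc, added to the medium 30 minutes ahead, to learn whether any excess depends on BMP9/10.
5. I will look for alignment, increased KLF2 and decreased pSMAD1/5 in adapted high-shear versus low-shear controls, then compare siRNAs within conditions, with ID3 and EDN1 as supporting readouts.

I will recommend pursuing betaglycan as a selection marker only if the defect remains when ligand is abundant.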